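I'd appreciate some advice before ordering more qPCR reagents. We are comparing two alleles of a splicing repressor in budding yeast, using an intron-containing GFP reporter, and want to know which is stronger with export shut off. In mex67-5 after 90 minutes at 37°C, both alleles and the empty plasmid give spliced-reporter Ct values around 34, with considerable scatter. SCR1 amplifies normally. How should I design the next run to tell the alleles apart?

Adding replicates is the usual first move, but it won't restore missing RNA. Your empty-plasmid value suggests that the nuclear exosome is clearing retained reporter, masking both alleles' effects.

Switch to mex67-5 rrp6Δ. Run an empty-plasmid time course and take the earliest point when old cytoplasmic message has largely gone and spliced reporter remains comfortably measurable. For each allele, calculate 1 − (allele/empty plasmid) using SCR1-normalised spliced RNA.

Other groups have had mixed results, so confirm that removing Rrp6 lifts your control and that the normal repressor lowers it before comparing alleles.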